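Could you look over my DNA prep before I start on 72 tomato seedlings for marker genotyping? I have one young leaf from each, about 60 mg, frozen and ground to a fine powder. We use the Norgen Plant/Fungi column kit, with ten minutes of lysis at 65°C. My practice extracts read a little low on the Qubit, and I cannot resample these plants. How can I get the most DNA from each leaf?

Lyse for ten minutes at room temperature, about 25°C, and leave the other steps unchanged. With this CTAB-based kit, expect roughly half again as much DNA from young tomato leaves, and probably a better A260/A230. Heating seems helpful, but it may also dissolve polysaccharides that keep DNA from binding to the column. That explanation is unproven and the evidence is limited, so first try both temperatures on equal portions of spare powder and compare Qubit readings. Expect no gain in Arabidopsis, and keep 65°C for grasses and SDS-based kits.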